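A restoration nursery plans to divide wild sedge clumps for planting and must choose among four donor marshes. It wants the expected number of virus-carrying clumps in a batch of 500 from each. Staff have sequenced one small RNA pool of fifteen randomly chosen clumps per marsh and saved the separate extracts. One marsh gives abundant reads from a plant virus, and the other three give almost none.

The expected number is 500p, where p is prevalence, so we need to see whether reads determine p.

Let n plants contribute equal amounts of small RNA, with k infected. If those infected average y viral reads per million, the pool gives approximately

R = (k/n) × y.

Only R is observed. The factor y depends on virus concentration and host silencing, and can vary by orders of magnitude between pools of one species.

Using a strong pool A to predict at least R(A)/n from one infection in pool B requires y(B) ≥ R(A). Nothing guarantees this. With small enough y(B), even k = n looks negative in a deep library. Hence k has to be measured independently of y.

It follows that all four pools need RT-PCR, with matched primers, controls and sequenced products. For each that amplifies, test all fifteen extracts to obtain k. Estimate p as k/15, calculate an exact binomial interval, and multiply the estimate and both limits by 500.

Without those assays, a strong library implies only k ≥ 1, and a blank leaves k anywhere from 0 to 15. Neither supports choosing a marsh.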